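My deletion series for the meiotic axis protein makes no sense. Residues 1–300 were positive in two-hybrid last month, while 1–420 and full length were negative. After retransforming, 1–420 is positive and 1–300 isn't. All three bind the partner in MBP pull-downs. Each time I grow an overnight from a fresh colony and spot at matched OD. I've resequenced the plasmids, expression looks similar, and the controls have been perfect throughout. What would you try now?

I'd stop testing single colonies and score many transformants per construct. The likeliest explanation is that each result reflects the colony you happened to pick. A real interaction can activate the reporters in only a minority of transformants, sometimes as few as one in twenty. Matching OD doesn't correct this, and neither a western nor a strong positive control will reveal it.

Transform all three constructs side by side, with the partner and with empty vector, plus the partner with empty vector. Patch 50 to 100 colonies of each onto -Leu/-Trp, including small ones, and grow for two days. Use 100 wherever a negative would define a boundary. Replica plate lightly onto -Leu/-Trp/-His with 0, 1, 3 and 10 mM 3-AT, or a range around your usual dose, using one batch of medium. Score the fraction growing on days 3, 5 and 7. If you kept the old positive and negative isolates, include them too.

If each construct gives a mixture of positives and negatives, clearly above its empty-vector controls in two independent transformations, you have your explanation, and all three interact even if most colonies fail. Keep scoring individual colonies for the rest of the series and report positives over colonies tested. Pooling hides that fraction, and a small pool may contain no responder.

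If the positives are mainly small colonies, or fade after liquid culture, the fusion is probably mildly toxic and your overnights are selecting low expressers. Test straight from the transformation plate, or move to a low-copy vector or weaker promoter. If instead an old positive stands out from all the new transformants, let it lose the partner plasmid and retest. Continued reporter activity means that isolate was autoactivating.

Should everything remain borderline, swap the bait and prey fusions, then fall back on mapping by pull-down with a titration of the partner. That is also how to compare affinities, which colony fractions don't measure. Your pull-downs already indicate that 1–300 is sufficient for binding, and the yeast results so far give you no reason to propose an inhibitory region beyond it.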